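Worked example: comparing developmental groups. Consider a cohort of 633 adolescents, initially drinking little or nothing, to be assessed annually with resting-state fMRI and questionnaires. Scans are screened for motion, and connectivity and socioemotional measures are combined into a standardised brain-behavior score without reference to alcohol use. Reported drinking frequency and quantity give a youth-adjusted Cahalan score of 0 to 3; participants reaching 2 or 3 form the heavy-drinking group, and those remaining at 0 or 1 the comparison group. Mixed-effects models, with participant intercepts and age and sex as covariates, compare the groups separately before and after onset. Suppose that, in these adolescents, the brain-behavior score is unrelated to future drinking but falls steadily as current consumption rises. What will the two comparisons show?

I first wonder whether cutting a continuum in two could manufacture a result. Group comparisons suit distinct classes, such as exposed and unexposed, and rely on the labels separating exposure well. These adolescents lie along a gradient. Still, the score was built without reference to alcohol and falls steadily with consumption, so any sensible cutoff puts lower scores on the heavier side. Moving the cutoff would change the size and precision of the gap, but would neither invent it nor reverse it.

A before-and-after design also assumes that the groups are equally exposed beforehand. Here, onset means reaching category 2, so some future heavy drinkers will already be at 1, and their current drinking could lower their scores early. How much would that matter? Everyone starts with little or no drinking, all pre-onset visits are at 0 or 1, and the comparison group includes category 1 drinkers too. As a rough estimate, the age-matched gap might be one or two tenths of a category before onset, against approaching two categories afterwards. That makes any early score difference about a tenth of the later one, which would probably go undetected unless the alcohol effect were very large.

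I therefore expect little or no group difference before onset and lower scores in the heavy-drinking group afterwards, with the gap reflecting the groups' difference in current consumption. If a small early deficit did appear, I would adjust for current drinking at those visits before reading it as a pre-existing vulnerability.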